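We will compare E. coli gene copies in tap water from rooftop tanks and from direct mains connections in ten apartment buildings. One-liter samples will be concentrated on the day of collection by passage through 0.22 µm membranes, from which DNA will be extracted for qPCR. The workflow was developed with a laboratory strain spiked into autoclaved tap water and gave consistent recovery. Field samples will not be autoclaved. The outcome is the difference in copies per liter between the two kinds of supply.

The natural first choice is to run the workflow as developed and convert the results to copies per liter, and we will do exactly that. Moving from autoclaved to fresh tap water is a particular hazard when cells are collected by lanthanum flocculation. Capture can then vanish, probably through insufficient alkalinity, unless about 20 mM bicarbonate is added first. Our cells are collected on a membrane, which retains them by size and requires no floc to form. We will therefore add no bicarbonate and make no pH adjustment.

Copies per liter will equal copies per reaction multiplied by the ratio of eluate volume to template volume, divided by the liters filtered. Each batch will include the customary filtration blank, an inhibition control and a spiked field sample, whose recovery will be measured against a directly extracted spike. Nondetects will be reported as below the detection limit. We will compare the supply types with the building as the unit of analysis, giving detection frequencies and, where quantifiable, log concentrations with confidence intervals.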